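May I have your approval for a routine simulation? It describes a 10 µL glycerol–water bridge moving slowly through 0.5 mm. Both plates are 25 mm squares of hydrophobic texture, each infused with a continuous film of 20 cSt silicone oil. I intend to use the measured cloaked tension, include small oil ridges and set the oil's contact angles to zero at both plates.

Whenever lubricant can move along a bridge, I ask what it lands on. Trouble needs a surface that it wets only partly, where it probably forms a pinning ridge. Plain methylated glass behaves that way: its angle range roughly doubles and its plateaus vanish, while the infused end opposite does the sliding.

Each of your plates, however, holds a continuous film. Oil crossing in either direction simply joins more oil, and complete lubrication is exactly what zero oil angles describe.

Run it as planned, using γ cos θ = γog − γod at both ends, with the oil–gas and oil–drop tensions on the right. Let both contact lines slide at nearly constant apparent angle.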